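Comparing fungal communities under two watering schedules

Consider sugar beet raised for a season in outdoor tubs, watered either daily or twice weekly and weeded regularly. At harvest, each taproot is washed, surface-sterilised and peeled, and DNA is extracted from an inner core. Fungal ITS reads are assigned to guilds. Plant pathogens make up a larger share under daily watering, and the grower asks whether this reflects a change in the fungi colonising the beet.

Compare the summed shares in the ordinary way, treating each tub as one replicate, and report the difference, its confidence interval and the main taxa. With bulk soil, such a total can be driven by a parasite of moss or another unnoticed plant, which calls for checking hosts and refitting without that taxon. These reads, however, come from inside the beet, so the plant harbouring the fungi is known and no such exclusion is needed. Interpret the result as a relative shift towards putative pathogens within the roots, and score rot to learn whether damage follows.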